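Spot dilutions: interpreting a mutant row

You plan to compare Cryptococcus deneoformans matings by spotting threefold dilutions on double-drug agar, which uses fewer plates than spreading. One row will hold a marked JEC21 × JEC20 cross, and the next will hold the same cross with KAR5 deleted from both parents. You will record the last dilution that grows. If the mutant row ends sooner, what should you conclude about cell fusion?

Scoring the shorter row as failed fusion would give these cells a defect they do not have. With KAR5 absent from both parents, this cross yields around a third as many double-resistant colonies, or about one threefold step, while tube-joined partners fuse about normally. Spots depend on growth under selection just as spread plates do, so finer dilutions will not help.

**What to do:** Use a fluorescent marker such as Nop1-GFP in one parent of each cross. Patch mutant and wild type on V8 at the same time. At 24 hours, find about 100 tube-joined pairs per cross and record the proportion in which both cells fluoresce.

**What the check leaves open:** Normal mixing shows that joined cells fuse. It does not tell you whether the missing growth comes from fewer pairs or from losses after fusion, and that question remains unsettled for KAR5.

**What to record:** Enter a fusion defect if mixing is reduced too. If it matches wild type, enter "less growth under double selection, with normal fusion of joined pairs."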